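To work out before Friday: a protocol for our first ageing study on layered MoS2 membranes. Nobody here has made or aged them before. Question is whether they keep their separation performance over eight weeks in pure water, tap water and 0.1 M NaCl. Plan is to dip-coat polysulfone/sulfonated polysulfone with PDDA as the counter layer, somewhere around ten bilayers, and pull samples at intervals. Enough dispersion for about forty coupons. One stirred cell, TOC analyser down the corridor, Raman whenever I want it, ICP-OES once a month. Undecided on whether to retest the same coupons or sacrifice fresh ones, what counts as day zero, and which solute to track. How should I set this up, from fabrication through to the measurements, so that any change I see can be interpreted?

Sacrifice fresh coupons, since retesting adds damage. Use one as a trial, three for day zero and triplicates per water at weeks 1, 2, 4 and 8.

- Dip ten bilayers (2 g/L PDDA, 10 minute dips, triple rinses) and randomise across batches. Before storage, dry at 60 °C for 10 minutes, since never-dried films can float off this support. Avoid complete drying, which collapses its pores. First confirm that the dried trial coupon survives overnight soaking and remains permeable.
- Define day zero as after identical drying and 24 hours' rewetting. Baseline every coupon's permeance, staggering starts.
- Age separately in darkness at constant temperature, alongside identically dried bare supports, changing water weekly and logging pH and chlorine.
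- After rinsing and compaction, measure permeance and PEG rejection by TOC at fixed pressure, choosing a size initially rejected about 80%. Dyes adsorb misleadingly.
- Take Raman spectra and photographs, and save filtered storage water for monthly ICP-OES. Dissolved molybdenum indicates oxidation, while loose flakes or bare patches indicate delamination. Rule that out before blaming oxidation.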